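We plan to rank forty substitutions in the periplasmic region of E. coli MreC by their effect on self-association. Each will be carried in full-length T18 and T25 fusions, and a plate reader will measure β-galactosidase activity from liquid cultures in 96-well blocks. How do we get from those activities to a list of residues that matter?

Start with what produces the reading. Association brings T18 and T25 together, they make cAMP, and cAMP induces β-galactosidase. Activity therefore reports whether the fragments meet in the particular construct supplied.

For high activity to clear a residue, defects must show in that construct. Yet some MreC mutants give wild-type signal at full length and little or none as isolated cytoplasmic domains. A plate reader measures the same reporter as an indicator plate, so changing instruments does not solve this.

It follows that the construct must change. Fuse residues 33–367 to each fragment, omitting the anchor and any signal peptide, with the substitution in both. Measure these in BTH101 beside the wild-type domain and empty vectors.

Now consider a low reading. It could reflect lost binding, lost protein or bad folding. An immunoblot detects degradation but cannot assess folding, so a second test in the membrane is needed. Crosslink full-length mutants carrying L108C as their sole cysteine with bismaleimidoethane, after checking that they retain their phenotypes.

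Build the shortlist from domain activities, then prioritize stable mutants that crosslink less than the L108C parent.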